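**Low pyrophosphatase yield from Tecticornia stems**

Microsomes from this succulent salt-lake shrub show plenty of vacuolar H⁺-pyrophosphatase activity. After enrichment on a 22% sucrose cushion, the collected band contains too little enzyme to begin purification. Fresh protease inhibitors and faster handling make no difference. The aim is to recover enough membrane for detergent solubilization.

Locate the tonoplast on a continuous 20–45% (w/w) sucrose gradient before choosing another cushion. After 14 hours at 100,000 × g and 4°C, measure sucrose, total pyrophosphatase, V-ATPase and contaminant markers across twelve fractions. Set new layers on either side of the tonoplast peak and harvest their interface. The missing enzyme may simply have sunk: Salicornia bigelovii shoot tonoplast settles at an estimated 26–31% sucrose (1.11–1.13 g/mL), too dense for 22% to support. This may not hold for Tecticornia, so assay the old cushion and pellet as a quick check.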